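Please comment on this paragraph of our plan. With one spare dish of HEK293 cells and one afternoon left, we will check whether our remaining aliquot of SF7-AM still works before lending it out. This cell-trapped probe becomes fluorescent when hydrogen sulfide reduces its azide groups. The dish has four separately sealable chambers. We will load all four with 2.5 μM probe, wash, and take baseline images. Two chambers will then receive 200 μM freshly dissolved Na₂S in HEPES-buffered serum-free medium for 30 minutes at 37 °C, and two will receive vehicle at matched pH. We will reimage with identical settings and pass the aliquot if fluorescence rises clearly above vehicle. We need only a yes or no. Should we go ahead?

The only question is whether this aliquot still loads into cells and responds to sulfide, so I need to see whether a good aliquot could fail or a bad one pass.

A false failure could come from losing the sulfide, since it oxidizes in solution and escapes as gas. But the Na₂S is freshly dissolved, the chambers seal, and 200 μM is a generous dose. From what I know of this probe, 2.5 μM loading and a 30-minute exposure are ordinary working conditions. Might the dye leak out after washing? Its esters are cleaved inside cells to trap it, and HEK293 cells generally retain such dyes well enough over that interval.

What about a false pass? Na₂S is alkaline, and a pH shift could alter fluorescence, but the medium is buffered and the vehicle is matched. Excitation light can convert aryl azides, and endogenous sulfide could add some signal, but both affect the identically imaged vehicle chambers too. Gas drifting into the controls would shrink the contrast, which separate seals address. I also wonder about autofluorescence, because sulfide inhibits respiration and there is no unloaded chamber. That mainly raises NADH fluorescence under ultraviolet excitation, while reduced flavins become dimmer, so it is unlikely to mimic a clear green increase.

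Could a damaged aliquot slip through? If its esters had hydrolysed, it would load poorly and wash away. If its azides had already been reduced, it would start bright and barely rise. Both would correctly fail. A partly degraded aliquot could pass, but one that still gives a clear response works in the sense they are asking about.

Two chambers per condition would be thin for estimating sensitivity, though they are enough for seeing an obvious change when each has its own baseline. None of my objections survives the details of the design, and I am confident it can deliver the yes or no within the afternoon. Yes, they should go ahead as written.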